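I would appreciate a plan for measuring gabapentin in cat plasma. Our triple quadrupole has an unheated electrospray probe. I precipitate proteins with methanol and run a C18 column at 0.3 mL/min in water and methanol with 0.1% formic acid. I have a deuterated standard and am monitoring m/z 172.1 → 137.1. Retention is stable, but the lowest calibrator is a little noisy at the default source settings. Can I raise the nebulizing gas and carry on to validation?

Yes, tune the gas in the ordinary way and keep [M+H]⁺ as your precursor. Extra nebulizing gas can backfire when small amines enter an unheated source in acetonitrile-rich eluent. Their signal may then move into an adduct 41 units higher, which can become the better quantifier. Your extraction and mobile phase use methanol, so there is no acetonitrile to form that ion.

1. Inject a low plasma calibrator through the column at your working flow.
2. Increase the nebulizing gas stepwise, and choose the setting with the best reproducible signal-to-noise ratio for 172.1 → 137.1.
3. Optimize drying gas, desolvation temperature and collision energy, then fix them.
4. Add 172.1 → 154.1 for confirmation, and calibrate on area ratios to the protonated deuterated standard.
5. Check blanks, carryover and matrix factors in plasma from several cats.
6. Confirm accuracy within ±20% and CV at most 20% at the lowest calibrator.

If that calibrator remains noisy, try a cleaner extract or a modestly larger injection.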